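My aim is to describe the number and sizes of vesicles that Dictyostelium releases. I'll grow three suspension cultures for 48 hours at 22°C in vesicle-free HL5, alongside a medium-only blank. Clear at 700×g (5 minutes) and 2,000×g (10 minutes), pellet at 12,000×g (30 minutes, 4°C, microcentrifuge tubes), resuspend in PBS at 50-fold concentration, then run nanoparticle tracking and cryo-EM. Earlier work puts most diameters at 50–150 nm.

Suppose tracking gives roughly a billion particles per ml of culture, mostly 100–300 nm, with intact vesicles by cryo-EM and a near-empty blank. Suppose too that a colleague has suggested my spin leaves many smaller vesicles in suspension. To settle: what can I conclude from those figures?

Sedimentation speed scales with diameter squared. Assuming vesicles are about 0.1 g/ml denser than cold medium, 30 minutes at 12,000×g moves a 200 nm vesicle roughly 3 cm, a 100 nm one 7 mm and a 50 nm one 2 mm. Over a path of a centimetre or two, I would recover most large vesicles and lose most of the smallest. My colleague is right, and the loss falls within the expected 50–150 nm range. Tracking also misses small, dim particles, adding to the bias.

The blank and cryo-EM support release of intact vesicles. However, a billion per ml and 100–300 nm describe only the detectable particles in the 12,000×g pellet. Total numbers are probably higher and typical sizes smaller, so I cannot claim to contradict the earlier work.

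To describe the whole population, I'll spin the supernatant at about 100,000×g for 90 minutes, examine both pellets by tracking and cryo-EM, and track the cleared medium before pelleting to estimate recovery, with matching blanks.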